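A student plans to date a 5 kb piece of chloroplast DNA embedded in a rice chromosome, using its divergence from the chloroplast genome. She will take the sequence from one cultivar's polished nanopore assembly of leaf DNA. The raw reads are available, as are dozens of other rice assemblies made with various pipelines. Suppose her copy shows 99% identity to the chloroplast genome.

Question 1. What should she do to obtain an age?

She should first locate the insertion by its nuclear flanks in many assemblies and align every copy to one chloroplast genome. In pigs, certain mitochondrial insertions are about 2% diverged in some assemblies and about 10% in most, so they look roughly five times younger. If chloroplast insertions behave similarly, her date could be much too recent. If the copies agree, she can date as usual.

Question 2. What if hers is several points higher than most?

She should build a consensus from raw long reads that extend from unique flanks into the insertion. If it is more diverged than the assembly, she should try dating it first. If it matches, the sequence is real, but one outlier cannot set the age that all copies share.

Question 3. A classmate asks, "Will using the reads definitely fix it in rice?"

No. The discrepancy isn't established in plants, and dating the consensus is an unproven remedy. The comparison will show whether her locus is affected, so she should run it and, if reads cannot resolve an outlier, use the lower identity shared by many assemblies.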